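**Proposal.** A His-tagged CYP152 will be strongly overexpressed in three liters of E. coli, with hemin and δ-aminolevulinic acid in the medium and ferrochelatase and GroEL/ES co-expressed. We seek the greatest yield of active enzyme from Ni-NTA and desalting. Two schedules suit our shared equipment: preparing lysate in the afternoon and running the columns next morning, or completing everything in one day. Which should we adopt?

**Review.** Speed is the natural choice if active enzyme can only be lost after lysis. That assumes the cells have completed every molecule. An abundant recombinant protein may instead include a large soluble fraction with no cofactor, and purifying quickly just collects it in that state.

Here the missing component would be heme. Despite the four measures you list, apoprotein can make up 45–60% of a CYP152 preparation. The reason isn't known, but much of it remains able to take up heme in the lysate. The one-day schedule forgoes that enzyme, and a gel would give no sign of the shortfall.

Take the overnight schedule, and add hemin for the wait. Clarify the lysate, remove nucleic acids with 0.1% polyethylenimine and a spin, and measure total protein. The hemin required in milligrams is 0.02 × protein concentration in mg/mL × volume in mL, or 60 mg for 120 mL at 25 mg/mL. Incubate for 16 hours, for which a dark cold room is a sensible choice, and centrifuge before loading.

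Net holoenzyme should rise by about half, with occupancy near 75%. Verify this by pyridine hemochromagen and Bradford, and schedule only the one incubation, since repeating it after purification adds nothing.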